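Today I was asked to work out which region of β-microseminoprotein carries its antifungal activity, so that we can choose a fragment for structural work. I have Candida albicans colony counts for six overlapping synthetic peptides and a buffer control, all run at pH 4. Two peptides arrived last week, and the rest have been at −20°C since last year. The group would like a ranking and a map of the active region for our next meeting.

The map depends on each negative being a property of the sequence. These peptides can lose activity in the freezer and regain it with EDTA, probably because trace calcium binds them. Acidic buffer without added calcium does not rule that out. If I rank the existing counts, I may be ranking storage histories and could pick the wrong region. I need to measure recoverable activity first.

1. I will use about 10,000 cells per tube in low-salt pH 4 buffer, with replicates matched for volume and pH.
2. Every fragment, old or new, will be tested at 25 µM both alone and premixed with 25 µM EDTA. This is the step most likely to change the map.
3. All fragments will share buffer-only and EDTA-only controls. I will also include known active peptide with EDTA.
4. After four hours at 37°C, I will plate and calculate percent killing as 100 × (1 − treated colonies / control colonies). Peptide alone is compared with buffer, and each mixture with EDTA alone.
5. I will repeat negatives with 50 µM EDTA and a matching control, since the chelator can inhibit fungi itself.
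6. Where killing returns, I will add 0.5 mM calcium chloride to one mixture and 0.5 mM magnesium chloride to another. Only calcium should abolish it.
7. I will rank the fragments by killing with EDTA and look for the region shared by the active ones.

There is a limit to that ranking. Recovery after storage has been described only qualitatively, so I cannot assume it is complete, and EDTA will not mend degraded material. Fragments also differ in potency, so one cannot serve as the standard for another. Wherever a boundary rests on a weak old fragment, I will confirm it with a fresh batch of that sequence. I will list the peptide-alone values too, in case later work must be done without a chelator.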